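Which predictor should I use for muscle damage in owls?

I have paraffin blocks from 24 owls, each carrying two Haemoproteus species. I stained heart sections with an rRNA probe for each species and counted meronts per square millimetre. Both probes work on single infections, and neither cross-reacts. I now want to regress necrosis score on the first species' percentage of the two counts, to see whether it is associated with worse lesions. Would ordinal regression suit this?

Best answer: It suits the scores, but check the predictor first. Probes that pass your controls can still miss meronts in mixed infections. Your percentage hides those losses, so the slope could reflect differences in staining between owls.

Recut every block and put a genus-wide probe on the section between the two species sections. Count matching areas, excluding blood stages, to get species densities A and B and genus density G. A subset of owls will not do, because losses vary between specimens. Repeat some genus sections to gauge sampling variation.

Where A + B matches G within that variation, keep A/(A + B). A clear excess calls for checking cross-hybridization or weak genus staining. Where the sum falls short, report 1 − (A + B)/G as unassigned and treat the share as lying between A/G and 1 − B/G.

Then see whether your association survives across those ranges, including the values least favourable to it. The bounds are reasoned rather than validated, and they assume only two species, detected equally by the genus probe.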